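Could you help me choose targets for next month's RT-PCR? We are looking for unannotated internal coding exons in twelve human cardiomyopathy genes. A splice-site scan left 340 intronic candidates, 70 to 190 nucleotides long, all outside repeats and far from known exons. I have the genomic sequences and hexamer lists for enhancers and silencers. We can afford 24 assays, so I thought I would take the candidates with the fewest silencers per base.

That would favor pseudo-exons sitting in silencer-poor introns. Look for a local dip in silencers, which real exons usually show and most pseudo-exons lack.

1. Trim 3 nucleotides from both candidate ends, and call the fraction covered by silencers De.
2. Skip 20 nucleotides upstream and 6 downstream, then take the next 100 on each side. Their pooled coverage is Di.
3. Compute (De − Di) / max(De, Di), or zero when neither has matches.
4. Repeat for enhancers.

Spend your assays on candidates that combine strongly negative silencer scores with positive enhancer scores.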